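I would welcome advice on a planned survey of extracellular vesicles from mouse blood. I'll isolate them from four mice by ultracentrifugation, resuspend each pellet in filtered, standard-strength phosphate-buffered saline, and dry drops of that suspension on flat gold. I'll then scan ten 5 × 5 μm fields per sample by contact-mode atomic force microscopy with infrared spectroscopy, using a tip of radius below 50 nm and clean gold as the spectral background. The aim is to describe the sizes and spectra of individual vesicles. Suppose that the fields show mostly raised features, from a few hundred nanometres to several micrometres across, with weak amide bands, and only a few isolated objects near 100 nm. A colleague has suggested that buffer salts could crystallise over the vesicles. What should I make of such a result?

Let's follow one vesicle as its drop dries. It starts in isotonic buffer, but within minutes the brine concentrates, draws water out of it and pushes it against its neighbours. Then salt crystallises around and over it.

Is there enough salt to matter? PBS holds about 10 micrograms of solids per microlitre. Spread over a few square millimetres, each microlitre leaves a layer averaging very roughly a micrometre thick, ten times our vesicle's diameter. Sodium chloride barely absorbs in this infrared range, so we would expect large features with weak amide bands from trapped material, plus some phosphate absorption that clean gold won't subtract.

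Could we instead be seeing large vesicles or protein aggregates? Those should give strong amide signals at that thickness, so they fit poorly.

Your colleague is therefore very probably right. We are mostly imaging salt, and cannot infer vesicle sizes or abundance from these fields. Even the 100 nm objects could be small crystals unless they show amide and lipid bands. We should dry PBS alone for comparison, then let vesicles adsorb to gold while wet, rinse briefly with ultrapure water and dry, or exchange them into volatile ammonium acetate. We can then report their dimensions as dried sizes.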